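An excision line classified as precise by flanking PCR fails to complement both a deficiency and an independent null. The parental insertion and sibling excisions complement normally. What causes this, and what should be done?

The likeliest cause is a lesion that the PCR missed. A deletion removing a primer site gives no product, so a heterozygote looks precise because the balancer amplifies. Alternatively, a small footprint has disrupted coding sequence or splicing, or the element hopped locally and damaged another part of the gene. Even a tiny intronic deletion kilobases away might disrupt regulation.

1. Repeat the PCR on homozygotes or excision/deficiency animals, using larvae if necessary, with a control amplicon. No product suggests a deletion or large retained insert, so step the primers outward.
2. If the band persists, sequence it to detect a footprint.
3. If that is clean, test for remaining transposon ends, check the transcript and, if you have an antibody, the protein. Sequence the whole locus, including introns, against the parental chromosome. Conservation makes a noncoding change suspect, but doesn't prove it causal.

Use a sequenced, complementing sibling with normal protein as your revertant control. Keep this line as a potential new allele even if its exons are intact, and test for cDNA rescue.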